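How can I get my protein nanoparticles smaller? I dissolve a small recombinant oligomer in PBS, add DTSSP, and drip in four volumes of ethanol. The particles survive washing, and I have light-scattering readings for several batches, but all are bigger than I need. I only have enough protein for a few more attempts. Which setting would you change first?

Change when the DTSSP goes in. During ethanol addition, higher doses can make particles bigger, probably by tying clusters together, so adding extra to freeze growth may backfire. Leave it out, pellet the particles, and sonicate them into amine-free buffer. Only then crosslink, using 5 mM DTSSP for an hour at 4 °C, and quench with Tris. The evidence comes from a single protein, so compare size and recovery with your current recipe. If the unfixed particles dissolve, restore just enough early DTSSP to keep them intact.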